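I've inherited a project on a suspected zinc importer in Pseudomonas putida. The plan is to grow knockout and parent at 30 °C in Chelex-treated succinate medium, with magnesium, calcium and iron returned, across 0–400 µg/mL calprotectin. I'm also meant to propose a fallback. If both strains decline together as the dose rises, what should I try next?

The treatment is broader than the question, since it withdraws more than one essential. Providing fuel won't help if some supporting ingredient has gone too. I remember that taking serum from mouse B cells also takes away steroids, so fewer switch to IgE antibody although the switching signals remain.

My incidental loss would be manganese, absent from the add-back list and bound by calprotectin. If it limits both strains, the parent gains little from better zinc uptake, and I might abandon a real importer. More calprotectin would only deepen that shortage. The evidence is from Acinetobacter and isn't consistent across labs, so this needs testing here.

My fallback is to make excess manganese, with no added zinc, the main condition. I'll confirm that both strains tolerate 25 µM final, then repeat every dose at that level. Companion series will have neither metal, 25 µM zinc, or both. A masked defect should emerge with manganese alone and vanish once zinc is supplied.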